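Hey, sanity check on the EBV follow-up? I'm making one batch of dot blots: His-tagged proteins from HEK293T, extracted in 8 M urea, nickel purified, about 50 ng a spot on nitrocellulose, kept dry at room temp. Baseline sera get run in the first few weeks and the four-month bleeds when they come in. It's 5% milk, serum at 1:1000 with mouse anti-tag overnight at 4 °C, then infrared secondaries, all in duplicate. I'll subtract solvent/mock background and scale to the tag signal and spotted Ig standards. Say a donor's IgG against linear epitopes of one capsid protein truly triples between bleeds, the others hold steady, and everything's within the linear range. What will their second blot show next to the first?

The main thing that differs between your two runs, apart from the serum, is the age of the membrane, so I'd first ask whether three or four extra months of storage could hide the rise. Dry proteins can slowly oxidise or become less accessible. However, yours have already been unfolded in urea, and you're measuring linear epitopes, so there is no native structure to lose. Drying also largely stops proteolysis, and proteins on nitrocellulose generally remain detectable for months when kept dry and out of the light.

To erase a tripling, that capsid protein would have to lose about two thirds of its serum reactivity relative to its tag. Even reducing it to a doubling would take a selective loss of one third. Any general decline that affects the tag and epitopes together is largely corrected by your scaling, so I'd expect the remaining drift to be much smaller than either figure.

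The runs could also differ in secondary antibody strength or scanner response, but your spotted Ig standards cover that. The donor's unchanged responses to the other proteins give you a further check on serum dilution and overall membrane performance. Since everything is in the linear range, saturation won't compress the increase.

The second blot should show about three times the background-subtracted, normalised IgG signal for that capsid protein, with the other proteins close to their baseline values. Raw intensities may shift a little between runs, but the selective rise should be clear. Keep the membranes sealed with desiccant in the dark and go ahead as planned.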